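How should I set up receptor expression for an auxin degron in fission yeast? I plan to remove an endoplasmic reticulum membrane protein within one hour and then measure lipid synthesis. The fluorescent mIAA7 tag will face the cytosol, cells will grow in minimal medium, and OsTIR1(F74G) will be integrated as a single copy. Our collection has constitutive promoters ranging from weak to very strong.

With a range like that, it is tempting to take the top and assume that any excess is merely wasted. But a process pushed past its optimum can deliver less. Chemists meet this when labelling ketones in natural organic matter: for unknown reasons, flooding the sample with reagent labels almost as poorly as adding too little.

Your reagent is the receptor, and your yield is target destroyed. Too much could leave enough protein to sustain lipid synthesis, so that you'd wrongly call it dispensable.

In budding yeast, extra receptor really can hurt. The very strong TDH3 promoter can give both poorer depletion and more degradation without auxin than the moderate ADH1 promoter, which clears about 90% of a protein like Vph1 in 30 minutes. Fission yeast needs its own check, since promoter strengths don't transfer by name.

Build weak, moderate and strong versions. Start with 0.5 µM adamantyl-auxin and read fluorescence at 0, 15, 30 and 60 minutes, subtracting untagged background. Compare time zero with a tagged strain lacking receptor. Then choose whichever leaves least protein at one hour without unacceptable loss beforehand.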